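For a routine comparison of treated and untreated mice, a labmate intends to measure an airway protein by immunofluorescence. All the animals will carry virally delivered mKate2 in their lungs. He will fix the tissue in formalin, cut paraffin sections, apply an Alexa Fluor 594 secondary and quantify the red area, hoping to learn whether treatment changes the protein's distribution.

His red area would include the reporter. Formalin and paraffin leave mKate2 clearly fluorescent in mouse lung, and Texas Red filters cannot distinguish it from his dye. The overestimate grows with the area of bright reporter cells outside the target, so it need not cancel between groups.

He should devote that channel to mKate2 and try an Alexa Fluor 647 secondary. Matched lung sections with and without reporter, fully processed but given no antibodies, will let him check bleed-through and set thresholds at his working exposure. With those changes, he should go ahead.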